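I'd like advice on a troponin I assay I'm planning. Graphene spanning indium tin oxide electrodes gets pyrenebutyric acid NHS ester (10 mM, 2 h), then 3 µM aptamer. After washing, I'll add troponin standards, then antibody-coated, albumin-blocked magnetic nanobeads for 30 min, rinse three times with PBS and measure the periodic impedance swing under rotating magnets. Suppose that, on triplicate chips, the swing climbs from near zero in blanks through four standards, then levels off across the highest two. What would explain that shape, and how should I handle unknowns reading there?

Let's draw the chain: graphene, aptamer, troponin, antibody, bead. The magnets move the tethered beads, and that movement modulates the impedance. More troponin means more tethers until we run short of capture sites, beads or room on the surface. Now suppose we report a wrong concentration despite clean blanks and agreeing chips. What could we have missed?

Blanks contain no troponin, so they cannot tell us whether troponin signals by itself or makes the surface sticky. But troponin is not magnetic, so it may shift the baseline but should give almost no periodic swing. Nonspecific sticking would have to hold albumin-blocked beads through three rinses, increase with dose and rival the antibody's own binding. With blanks showing so little bead retention, that is an unlikely source of this curve.

We could also miss something above our highest standard. As written, there is no rinse between troponin and beads, so a large excess of free troponin could occupy the bead antibodies and prevent bridging. This hook effect would eventually turn the curve downwards. To mislead us, it would have to pull a very high sample back onto the rising section. We see no fall across the standards, so it matters only if unknowns could greatly exceed them. Rinsing before adding beads, or running those samples at a second dilution, covers that case.

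So we read the shape as ordinary saturation of a working sandwich assay, although it does not tell us which component runs out. We fit a four-parameter logistic curve and quantify only on the rising portion. An unknown on the plateau is above the upper quantification limit, so we dilute it in the calibrator matrix, say tenfold and a hundredfold, and rerun it. We report a concentration once in-range dilutions agree after multiplying by their dilution factors.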